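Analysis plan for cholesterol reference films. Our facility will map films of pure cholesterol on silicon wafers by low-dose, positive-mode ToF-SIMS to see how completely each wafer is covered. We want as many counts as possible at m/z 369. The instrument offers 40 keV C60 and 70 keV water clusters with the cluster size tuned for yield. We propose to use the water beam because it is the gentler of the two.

The films will be measured with water clusters, as proposed.

Gentleness alone would not justify that choice, because less fragmentation does not always bring more counts. In low-dose, positive-mode images of dried mouse brain on the J105, gentle 70 keV Ar/CO2 clusters give less m/z 369 than 40 keV C60 and leave cerebellar grey matter almost blank. Our samples, however, are pure cholesterol, and our gentle beam is size-tuned water. On such films, water gives a higher yield than either C60 or Ar/CO2 in both polarities. Switching to C60 would cost signal and add fragmentation.

The operator will keep the tuned cluster size and the 70 keV energy fixed throughout the series. Every wafer will receive the same low dose over the same field size, with each image taken on previously unexposed film. We will integrate m/z 369 over one common mass window, plot its intensity pixel by pixel, and assess coverage from those maps. All instrument time for this work will be booked on the water source.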